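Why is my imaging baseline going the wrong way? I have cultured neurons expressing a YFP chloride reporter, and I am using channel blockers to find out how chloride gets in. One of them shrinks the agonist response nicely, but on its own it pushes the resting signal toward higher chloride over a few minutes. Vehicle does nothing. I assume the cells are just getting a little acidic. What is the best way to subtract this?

Don't subtract it yet, because it may really be chloride. A blocker can depolarize neurons, which draws chloride in through whatever routes remain open.

Repeat the application with gluconate replacing all but about 8 mM of bath chloride. If the rise vanishes, that supports influx. If it survives, suspect pH or optical interference. The swap can itself shift pH, so check with a pH indicator too.

Also record the blocker's effect in current clamp. Depolarization makes this explanation plausible, and holding voltage constant during imaging tests whether it is the cause.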